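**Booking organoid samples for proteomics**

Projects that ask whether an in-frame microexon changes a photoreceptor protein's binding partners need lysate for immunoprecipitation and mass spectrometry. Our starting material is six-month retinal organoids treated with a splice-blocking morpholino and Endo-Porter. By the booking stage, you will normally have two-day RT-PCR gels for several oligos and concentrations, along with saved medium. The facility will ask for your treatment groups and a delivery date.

1. **Book at least four weeks after first dosing.** Skipping can accumulate all month, so early lysate may contain mostly normal protein.
2. **Use the gels to rank oligos, and toxicity to set concentration.** Assay lactate dehydrogenase release and start near 10 µM. The strongest early lane may represent injured tissue, since damage can start around 25 µM.
3. **Pilot single and weekly dosing, logging medium changes.** Expect about a third skipped at week four after one dose, and over half with repeats. Feeding removes available oligo.
4. **Measure weekly against age-matched control-oligo samples.** Inclusion varies with age. Use 100 × skipped / (skipped + full-length), and confirm by quantitative PCR.
5. **If skipping falls short, postpone or dose again before raising concentration.** A curve that is still climbing has not shown its maximum.
6. **Measure total transcript and input protein, and include an all-isoform knockdown.** Skipping can reduce the bait protein, which mimics lost binding.

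These expectations rest on little evidence, none beyond a month, so let your pilot confirm the date.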